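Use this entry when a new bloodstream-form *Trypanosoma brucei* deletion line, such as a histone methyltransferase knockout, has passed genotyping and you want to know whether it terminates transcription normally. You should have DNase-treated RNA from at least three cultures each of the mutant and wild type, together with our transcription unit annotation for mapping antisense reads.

The antisense defect you can see depends on how the library was made. Poly(A) selection shows local peaks after base J loss, while rRNA depletion shows broad elevation after H4v loss. Each largely misses the other pattern.

1. **Build both stranded library types from every sample**, using random priming for depleted RNA. Depletion cannot cover both jobs, probably because its approximately 10–100-fold greater antisense background buries the peaks.
2. **Include J-null and H4v knockout RNA when available.** They show whether selection and depletion, respectively, can detect a defect in your hands.
3. **Count by strand in 5 kb windows with 1 kb offsets.** Pooling positions steadies sparse counts.
4. **Calculate mutant over wild type within each preparation, using reads per million mapped reads.** An antisense-based denominator would cancel widespread gains.
5. **Assess unit ends, whole units and sense coverage separately.** This distinguishes the two patterns from general expression changes.
6. **Label every finding with its fraction.** One negative fraction cannot establish normal termination, and a positive one may reflect RNA processing or stability until nascent RNA is tested.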